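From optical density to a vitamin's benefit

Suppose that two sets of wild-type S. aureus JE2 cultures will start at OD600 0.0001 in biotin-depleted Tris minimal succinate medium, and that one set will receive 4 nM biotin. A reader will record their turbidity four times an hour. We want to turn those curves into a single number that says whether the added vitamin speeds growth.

Collect the curves at 30°C, for the following reason. During exponential growth, blank-corrected density follows OD(t) = OD(0) × 2^(t/d), where d is the doubling time. Plotting log₂ OD against time therefore gives a slope of 1/d, and the benefit is B = 1 − d(biotin)/d(none).

Both doubling times depend on temperature, so B describes only the temperature used. Here B is about one third at 30°C and undetectable at 37°C, the conventional setting.

As labs' results differ, check B at both temperatures with triplicates from one washed inoculum. Use the 30°C value as your main measure.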